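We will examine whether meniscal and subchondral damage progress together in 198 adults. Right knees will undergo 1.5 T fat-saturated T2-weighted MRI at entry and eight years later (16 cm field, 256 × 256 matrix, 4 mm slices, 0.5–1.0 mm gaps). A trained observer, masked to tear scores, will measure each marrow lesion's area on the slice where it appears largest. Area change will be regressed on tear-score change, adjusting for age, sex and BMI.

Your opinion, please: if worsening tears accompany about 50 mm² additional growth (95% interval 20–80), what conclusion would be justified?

The obvious reading is that knees with worsening meniscal tears also have greater growth of marrow lesions, by about 50 mm² over eight years, after allowing for age, sex and BMI.

Choosing slices and tracing edges by eye could undermine this if the error either swamped the difference or tracked tear progression. Pixels here are about 0.6 mm across, so 50 mm² is roughly 130 pixels. Misplacing the whole boundary of a 15 mm lesion by one pixel would alter its area by roughly 30 mm², which matters for an individual knee. Across 198 people, however, such errors largely average out. Random error in the outcome widens the confidence interval without systematically shifting the regression coefficient, and the interval of 20–80 mm² already includes that scatter. To create a false association, the observer would have to overestimate growth specifically in knees with worsening tears, and masking to tear scores with one measurement rule for every scan guards against that. Reading error has therefore not obscured the difference and is an unlikely explanation for it.

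The straightforward conclusion holds. Meniscal and subchondral damage progress together in these adults, with worsening tears accompanied by about 50 mm² of additional lesion growth, plausibly between 20 and 80 mm². Because both changes span the same interval, this does not establish which drives the other, but it answers the question the study asks.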